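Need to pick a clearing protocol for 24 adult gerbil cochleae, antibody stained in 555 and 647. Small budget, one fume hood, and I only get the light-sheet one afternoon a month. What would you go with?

I'd use ethyl cinnamate. It's cheap, has low toxicity and preserves both dyes well enough to wait several weeks for your slot.

1. Fix overnight, open the windows, and decalcify in 10% EDTA until rubbery, usually one to two weeks.
2. Permeabilise and block, then allow about five days in primary and three in secondary.
3. Dehydrate through 30, 50, 70, 90 and twice 100% ethanol, half a day each.
4. Clear overnight in ethyl cinnamate and store dark at room temperature, because it freezes in the fridge.

Confirm that the facility accepts the solvent, and pilot two spare cochleae first. Budget for about eight per afternoon, mixing groups and clearing one batch per session. If they stay cloudy despite fresh ethanol, switch to iDISCO+, which removes lipid better but ties up your hood. Then image within a week, since longer in its dibenzyl ether can raise strial 647 background in mice. Gerbils may differ, so check a no-primary control.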